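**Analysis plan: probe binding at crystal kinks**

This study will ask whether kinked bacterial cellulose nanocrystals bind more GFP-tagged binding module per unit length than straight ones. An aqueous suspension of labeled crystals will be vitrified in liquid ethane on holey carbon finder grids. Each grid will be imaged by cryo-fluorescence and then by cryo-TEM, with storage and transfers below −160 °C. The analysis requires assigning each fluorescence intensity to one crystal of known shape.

We will overlay the two sets of images directly, using grids prepared without gelatin. Finder marks will identify each square, and the pattern of holes will refine the alignment.

This choice follows from the state of the specimen between exposures. Correspondence is lost when these labeled crystals are deposited from water, viewed wet and then dried for electron microscopy, during which they change position and commonly cluster. Reversing the order sacrifices much of the GFP signal, and a 1% gelatin deposit is a workable solution for experiments of that design. Our crystals will be embedded in vitreous ice for both exposures and the transfer between them, so they undergo no such drying.

Squares showing heavy frost or damaged ice will be excluded, as will spots overlapping more than one crystal. Shape will be scored without knowledge of brightness. Every remaining spot will be assigned to the crystal at its registered position, and we will compare background-corrected intensity per unit length between the kinked and straight groups.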